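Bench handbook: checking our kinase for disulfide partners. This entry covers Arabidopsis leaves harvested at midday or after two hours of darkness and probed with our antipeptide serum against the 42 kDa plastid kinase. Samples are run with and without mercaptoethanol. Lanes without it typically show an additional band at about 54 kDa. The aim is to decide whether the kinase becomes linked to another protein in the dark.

1. Extract wild-type and knockout leaves in acid and alkylate the thiols, to prevent changes after harvest. Split each extract into reduced and unreduced aliquots.
2. Image total protein on the membrane and overlay the antibody signal. Provisionally label any band matching the Rubisco large subunit in position and shape as background. Rubisco can give more nonspecific signal without reductant, so disappearance on reduction does not demonstrate a complex.
3. Read the unreduced knockout lane, which is the decisive control. A band that persists there is off-target. A reduced knockout lane cannot substitute, because the background may vanish in it too.
4. Compare monomer intensities. A strong extra band without monomer loss favors background, although transfer and detection can vary between forms.
5. Seek partners only once the band is shown to contain the kinase. Until then, record it as possible Rubisco background, without ruling out kinase disulfides.
6. Repeat the knockout check for every new serum. Support for this effect comes from few antibodies, and a true complex could run at the same position.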